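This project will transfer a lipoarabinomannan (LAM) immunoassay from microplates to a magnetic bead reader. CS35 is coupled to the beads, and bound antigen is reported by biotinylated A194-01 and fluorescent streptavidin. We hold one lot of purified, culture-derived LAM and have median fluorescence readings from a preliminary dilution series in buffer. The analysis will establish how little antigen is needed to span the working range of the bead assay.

Fitting native LAM alone could overstate the antigen required by about tenfold, probably because esters such as succinate block terminal epitopes. We will therefore deacylate one portion, initially using 0.25 N NaOH at 37 °C for two hours, then neutralize and desalt it. A control will receive premixed acid and base. After matching recovered carbohydrate, we will report the native-to-deacylated EC50 ratio and each plateau's onset. Anchor loss impairs passive adsorption, but should carry no net cost on antibody-coated beads. Because the expected gain comes from plates, this comparison will test whether it transfers.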